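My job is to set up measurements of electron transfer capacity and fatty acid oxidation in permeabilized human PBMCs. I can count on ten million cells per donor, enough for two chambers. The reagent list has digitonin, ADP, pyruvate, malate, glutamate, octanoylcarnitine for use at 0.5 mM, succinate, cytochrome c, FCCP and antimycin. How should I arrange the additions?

My first impulse is to pile in everything that feeds the system and call the outcome its ceiling. That contains an untested claim, which is that a surplus ingredient costs nothing. If any ingredient slows things down, I will still get a steady, believable rate, and an identical duplicate will agree with it.

Is anything on my list known to do that? Octanoylcarnitine is. At 0.5 mM it can pull down uncoupled flux in PBMCs running on NADH-linked substrates plus succinate. I couldn't have deduced this from a pathway chart, since the mechanism is unknown, and there is too little evidence to supply a correction factor. I would risk crediting my donors with less capacity than they have.

So the two chambers get different jobs. Chamber A never sees octanoylcarnitine. It gets pyruvate, malate, ADP, glutamate and succinate, and I titrate FCCP to the peak for capacity. Chamber B stays coupled and gets ADP with just 0.1 mM malate. Once that rate settles, I'll add octanoylcarnitine and then cytochrome c. The resulting flux, less the low-malate rate, is my fatty acid oxidation.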